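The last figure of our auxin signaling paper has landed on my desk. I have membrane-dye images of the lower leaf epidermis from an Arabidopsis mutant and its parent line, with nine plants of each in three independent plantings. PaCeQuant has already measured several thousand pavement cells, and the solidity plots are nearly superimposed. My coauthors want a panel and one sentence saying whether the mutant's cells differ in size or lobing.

I should trace a sample chosen independently of PaCeQuant before I write that sentence. Those thousands of rows are only its successes. If it struggles with sprawling, many-lobed cells, it could have trimmed away exactly what distinguishes the mutant, and any test I ran on the remainder would share the error.

I will start by viewing its outlines on top of the originals. For each genotype I want a count of whole, sharp cells that it skipped or cut apart, and a note of what they look like.

Most of my effort belongs in the tracing. I will have the files renamed, run a line from corner to corner of each field, and outline in ImageJ every whole, sharp cell on that line, however awkward. About ten cells per plant would give me ninety per genotype per planting, which is workable. I need area, circularity (4π × area / perimeter²) and solidity (area / convex hull area). More lobing usually pushes the last two down.

Next I will superimpose manual and automated distributions for each genotype, watching the big, low-circularity end. Extra big cells in my sample would prove little, since a line hits them more often anyway. I must also split my own cells into those PaCeQuant caught and those it lost, and compare them. Where we both measured a cell and disagree, the issue is boundary placement.

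Then I will estimate mutant minus parent with each method, counting plants as replicates. If losses track shape or the estimates diverge, the panel gets my measurements. Automated lobe counts and widths can go in the supplement, marked as detected cells only.

The mutant may really be normal. This bias is thinly documented, and I don't know its size in our setup. Still, I will write "unchanged" only if my traced sample's confidence interval excludes a difference that matters.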